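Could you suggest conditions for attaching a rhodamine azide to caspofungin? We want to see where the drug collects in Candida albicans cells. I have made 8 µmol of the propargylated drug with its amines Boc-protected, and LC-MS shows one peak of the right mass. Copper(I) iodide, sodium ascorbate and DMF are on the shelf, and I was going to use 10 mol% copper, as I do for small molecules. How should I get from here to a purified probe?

Make one change before you begin: include a copper ligand such as 2,2′-bipyridine. Even with its amines protected, caspofungin can give no product in a ligand-free click reaction. Its closely spaced hydroxyl and amide groups probably trap the metal, and your plan supplies ten peptide molecules for every copper ion.

1. Dissolve your 8 µmol of alkyne and 16 µmol of azide in DMF under argon, aiming for a final volume of 1 mL.
2. Premix 1.6 µmol each of copper(I) iodide and bipyridine in a little of the DMF. Add this, followed by 3.2 µmol of sodium ascorbate. These loadings are starting guesses.
3. Run LC-MS after two hours at room temperature. Warm to 60°C if conversion is slow.
4. Confirm product before preparing to purify. Its neutral mass is the alkyne mass plus the azide mass. Look for singly and doubly charged ions, loss of alkyne, and rhodamine absorbance in the new peptide peak.
5. Purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA.
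6. Remove the Boc groups in concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, then repurify.

If the coupling stalls, find out why before leaving it longer. React the azide with a simple alkyne in two vials, one of which also contains your peptide. Inhibition only in that vial suggests catalyst trapping, whereas failure in both suggests bad reagents or oxygen. For trapping, try small reactions with more copper-bipyridine, or with THPTA or TBTA, which are standard ligands you would need to test on this substrate.

The evidence is thin and results differ between labs, with the azide and conditions possibly deciding the outcome. Bipyridine may also help by stabilizing copper(I) or speeding catalysis. Check your own case by setting aside a small aliquot at step 1 and running it without ligand.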